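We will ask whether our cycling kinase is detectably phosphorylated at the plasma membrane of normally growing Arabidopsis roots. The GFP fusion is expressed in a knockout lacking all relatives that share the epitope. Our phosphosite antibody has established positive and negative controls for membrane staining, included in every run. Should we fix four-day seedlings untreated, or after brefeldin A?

Review: Cross-reaction with relatives is the obvious concern, but your background removes them.

You are detecting one form of a protein that moves between compartments. If that form arises on departure and is soon erased, the main pool can stay unstained while a small modified pool goes unnoticed elsewhere. That probably explains why a cycling kinase can stain only after being trapped inside the cell. The danger is reading a blank membrane as an absence of phosphorylation anywhere.

Your question, however, concerns only the undisturbed membrane. A fleeting internal pool may well exist, but finding it would not change what is detectable at the surface. Fix the seedlings untreated, run your usual controls, and score antibody intensity along the GFP-marked membrane.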